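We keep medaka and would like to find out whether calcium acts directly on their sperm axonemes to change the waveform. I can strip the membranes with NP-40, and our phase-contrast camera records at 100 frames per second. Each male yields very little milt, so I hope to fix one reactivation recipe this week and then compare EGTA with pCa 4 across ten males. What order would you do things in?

Spend your first sample finding an ATP level that works at pCa 4. A recipe chosen in EGTA could waste all ten males. In zebrafish, more ATP means faster beating in fewer cells, and 150–200 µM can eliminate movement in calcium while some controls carry on. That figure has narrow support and may not apply to medaka, since many species tolerate millimolar ATP.

Keep the stripped sperm on ice and use them within an hour. Divide them among 50, 100, 150 and 200 µM ATP, with either 0.1 mM EGTA or 0.1 mM CaCl₂. Hold ADP at 50 µM to limit frequency variation. Note the percentage beating and the frequency separately, and extend the series upward if reactivation holds up. Then run every male, in both solutions, at the concentration giving the most steady beaters in calcium, even if it is slow.

Trace head-attached cells in five or more frames over one beat. Fit θ(s) = κs + b to the pooled tangent angles along the arc length, and present |κ| beside the percentage beating.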